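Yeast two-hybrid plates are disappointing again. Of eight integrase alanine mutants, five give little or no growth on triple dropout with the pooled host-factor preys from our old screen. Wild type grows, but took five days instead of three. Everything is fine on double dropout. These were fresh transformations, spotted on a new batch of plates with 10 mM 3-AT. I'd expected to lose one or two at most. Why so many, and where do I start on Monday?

I'd suspect the new plates first. Wild type took two extra days, which suggests that selection has become more stringent, perhaps through excess 3-AT or a different dropout mix. Mutants with modestly weaker binding would then look dead. Double dropout only shows that the cells carry both plasmids and can grow.

The prey pool is the next suspect. Each transformant gets only one or a few preys, so picking a few colonies or reamplifying the pool can lose good interactors. Some mutants may also be unstable or dimerize poorly, which would remove many interactions at once, though that wouldn't explain the slow wild type.

Here is how I'd start on Monday:

- Check the plate recipe, then pour triple dropout with 0, 1, 2.5, 5 and 10 mM fresh 3-AT, added once the agar has cooled to about 55°C. Include the suspect batch and any old plates.

- Spot wild type and all eight mutants from your double dropout plates, matched to an OD600 of 0.5, with three tenfold dilutions. Include a known positive pair and score on days three and five.

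- Start transformations of each bait with empty prey vector and two or three individual, confirmed preys, ideally including LEDGF or INI1. Compare these at the lowest 3-AT concentration that suppresses the empty-vector background.

- Grow cultures for a blot against the bait tag or DNA-binding domain, since a missing protein tells you nothing about binding.

If wild type returns to three days on fresh 10 mM plates, the batch was at fault. If it stays slow with the pool but grows promptly with single preys, blame the pool. Mutants that recover only at low 3-AT probably bind more weakly, while those losing some preys and keeping others are your best interface candidates.

For any that express well but fail with everything, test pairing with wild-type integrase as a folding check, then confirm the loss by pull-down or co-IP.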